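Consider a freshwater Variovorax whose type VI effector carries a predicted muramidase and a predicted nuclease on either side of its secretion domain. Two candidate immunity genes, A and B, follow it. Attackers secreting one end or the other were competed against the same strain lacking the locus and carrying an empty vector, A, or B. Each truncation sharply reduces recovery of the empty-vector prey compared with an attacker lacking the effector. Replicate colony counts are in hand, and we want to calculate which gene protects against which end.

Survivors equal unchallenged yield multiplied by the fraction spared. Taking logarithms, killing is therefore K = log10(count without effector) − log10(count with truncation). A gene's protection is P = K(empty-vector prey) − K(prey with that gene).

If kin resisted a domain even without immunity, both terms would be zero, hiding the pair. Mapping would then require a susceptible second species and an attacker stripped of other effectors. Here both truncations kill unprotected kin, so these counts suffice. Assign each end the gene whose P approaches the empty-vector K while the other gene's P stays near zero.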